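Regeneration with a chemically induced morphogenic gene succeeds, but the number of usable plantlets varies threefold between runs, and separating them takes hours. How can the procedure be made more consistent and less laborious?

My best bet is a shorter, tightly timed induction on smaller, uniform explants. Prolonged expression produces fused and secondary embryos or shoots, which could explain both problems.

1. Optimise the pulse. Compare 3, 7 and 14 days at your current dose and one third of it, scoring usable plantlets and handling time. Rinse afterwards, and replate two days later to limit carryover.
2. Standardise the tissue. Use one homozygous seed lot if possible, with fixed donor age, explant size and number per plate.
3. Make dosing reproducible. Add single-use inducer aliquots to cooled medium, and pour fresh plates of equal volume.
4. If embryos crowd the whole explant, try inducing one patch. On inducer-free medium, top each explant with a 10 µl alginate bead soaked in inducer (10 µM for dexamethasone). In PLT1/WOX5 tomato this gives fewer embryos, but ones that mature. It's uncertain elsewhere, so test it alongside the pulses.
5. Separate early. Spread structures out as soon as they detach easily, before roots tangle. Until then, transfer explants together on nylon mesh.
6. Harvest selectively. Start extra explants, take the best two or three plantlets from each, and discard fused clumps.

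To locate the remaining variation, cross two donor batches with two medium batches and see which the yield follows. Confirm your chosen conditions over three runs.

If the tissue is friable, shake it in liquid, sieve it and plate a fixed amount of one size fraction thinly, which synchronises development and replaces most dissection. Temporary immersion is worth the setup only if you routinely need hundreds of plants.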